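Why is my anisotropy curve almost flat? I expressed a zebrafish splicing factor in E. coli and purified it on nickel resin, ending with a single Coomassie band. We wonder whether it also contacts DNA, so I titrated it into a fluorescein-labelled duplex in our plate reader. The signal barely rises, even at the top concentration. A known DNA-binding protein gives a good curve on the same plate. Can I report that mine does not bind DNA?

Not yet. RNA-binding proteins can bring bacterial RNA through purification, even through boiling in SDS and elution from a gel. Coomassie won't reveal it, and it can suppress DNA binding, probably by covering the binding surface. Adding more protein adds more RNA too. The decisive test is to remove the RNA and see whether your curve changes.

1. Incubate three 500 ng samples for 30 minutes at 37°C with buffer, 2 units of DNase I, or 0.5 units of RNase A plus 20 units of RNase T1. Run them on stained 1% agarose, and identify bands by which enzyme removes them.

2. Divide your stock. Digest one portion with the lowest RNase dose that clears the RNA, and mock-incubate another of the same age. Save some RNase-free protein for RNA-binding controls. Leave out DNase, which would attack your duplex.

3. Spin the digest and confirm that the protein stays in the supernatant, since precipitation can also erase binding. Look for no RNA on a gel and an A260/280 around 0.5–0.7 after removing digestion products. If RNA persists or the protein precipitates, try anion exchange or on-column 4–8 M urea washes with refolding. Their effects on DNA binding are untested, so assay that material afresh.

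4. Titrate both portions against fixed duplex on one plate.

5. Include duplex alone and duplex with each carried-over RNase concentration, because RNase A can bind DNA and could raise anisotropy itself. Read both protein portions without probe for background, and run them on agarose, since bacterial DNA survives RNase and could compete.

A dose-dependent rise that the controls cannot explain supports binding in vitro, though not specificity or binding in cells. Evidence for masking is limited to qualitative gels of very few proteins, so let your paired curves tell you how much it matters here.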